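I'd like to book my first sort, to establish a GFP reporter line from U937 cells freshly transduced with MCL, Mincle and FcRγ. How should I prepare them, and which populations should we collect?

Book for about 10 to 14 days after transduction, and collect live, single, receptor-positive cells that are GFP-negative at rest. I'm assuming GFP reports activation; if it also marks a vector, you can't use it that way. Tell the facility these are transduced human cells, and ask about biosafety approval.

Keep cultures below 1 million/mL and split the day before, since Mincle can respond to dead cells. Freeze some unsorted cells as insurance.

On the day, Fc-block about 10 million cells and stain MCL and Mincle for 30 minutes on ice. Resuspend at 5 to 10 million/mL in PBS with 2% FBS and 1 mM EDTA, filter, and add viability dye. Bring parental, single-colour and fluorescence-minus-one controls, and request a 100 µm nozzle.

I'd collect these into medium with 20% FBS:

- Take at least 100,000 cells with moderate levels of both receptors as your main pool. Gate on FcRγ's vector marker too, if it has one.
- Keep low and high expressers separately as backups. The brightest often signal spontaneously.
- Sort two or three 96-well plates of single cells from the moderate gate, using 50% conditioned medium.

Rest the pools for a week, since staining can activate them. Then compare untreated wells with plate-coated TDB or TDM (0.1 to 1 µg/well) overnight, and bank those with low background and strong induction.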